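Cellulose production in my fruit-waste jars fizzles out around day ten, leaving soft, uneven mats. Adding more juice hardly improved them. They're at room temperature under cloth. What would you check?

Check the pH first. The bacteria turn fruit sugars and alcohol into acids, and cellulose production usually slows sharply below about pH 3.5. That would also explain why more juice, itself acidic, hardly helped. If it's low, add baking soda solution gradually beneath the mat until you reach about 4.5.

Next I'd suspect nitrogen shortage, since fruit supplies little. Yeast extract at 3 to 5 g/L fixes that, and boiled baker's yeast is a workable substitute. The third candidate is yeast overgrowth, which shows as bubbles lifting the mat, heavy sediment and a beery smell. For that, restart from your firmest mat and leave the sediment behind.

To tell them apart, divide a stalled jar's liquid among four small jars. Adjust the pH in one, add yeast extract to another, do both in the third and leave the fourth alone. Compare the new films after a week. If none improves, get a fresh starter of live kombucha or vinegar mother.

For the next batch, boil and strain the fruit extract, dilute it to roughly 3 to 5% sugar, and add yeast extract and 10% starter liquid. Fill wide containers 3 to 5 cm deep, keep them at 26 to 30 °C and leave them still. Pouring juice on top can sink the mat and start a separate layer. Discard any jar with fuzzy mould.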